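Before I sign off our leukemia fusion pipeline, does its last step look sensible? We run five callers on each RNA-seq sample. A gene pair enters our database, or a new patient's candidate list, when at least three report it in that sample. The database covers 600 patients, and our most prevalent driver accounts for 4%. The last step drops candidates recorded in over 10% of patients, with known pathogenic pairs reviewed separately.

It does, and you can keep it as written. A frequency filter can wrongly delete a real fusion when any caller's report counts as an occurrence, because one noisy program can inflate the total. Your entries already need three callers in the same sample, so no program can do that alone. Count distinct patients for each pair, divide by 600, and drop pairs above 10%. That leaves a comfortable margin over your 4% driver. Run your usual positive controls, and sign it off if they pass.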